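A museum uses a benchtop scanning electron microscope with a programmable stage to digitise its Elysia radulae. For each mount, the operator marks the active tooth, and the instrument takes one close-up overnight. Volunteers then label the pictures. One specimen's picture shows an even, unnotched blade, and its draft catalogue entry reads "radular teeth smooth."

**1. Does the picture justify the entry?**

No. One radula can hold both smooth and denticulate teeth, and even old descending teeth may have denticles when the active tooth has none.

**2. How should the run change?**

Program close-ups of every exposed, fully formed tooth in both limbs, at settings that resolve fine denticles. Add tilted views and score each position, marking unreadable edges unscorable.

**3. What if both states appear?**

Catalogue the radula as mixed, with positions and pictures of each state. That character alone should not then separate species.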